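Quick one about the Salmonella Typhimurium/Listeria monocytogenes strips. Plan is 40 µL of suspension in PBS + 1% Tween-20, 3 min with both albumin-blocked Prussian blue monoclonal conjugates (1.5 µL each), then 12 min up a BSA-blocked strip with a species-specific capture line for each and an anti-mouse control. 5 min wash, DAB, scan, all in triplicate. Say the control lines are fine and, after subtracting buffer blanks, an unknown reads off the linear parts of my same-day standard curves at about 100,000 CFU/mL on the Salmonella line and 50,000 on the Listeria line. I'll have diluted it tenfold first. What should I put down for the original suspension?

Put down about 1 × 10⁶ CFU/mL for Salmonella Typhimurium and 5 × 10⁵ CFU/mL for Listeria monocytogenes. Those are your two readings multiplied by ten for the dilution. Both fall on the linear parts of same-day curves, and the small volume of added conjugate needs no correction because the standards go through the same procedure.

With both conjugates in one mixture, I did wonder whether one assay could be colouring the other's line. Conjugate sticking directly to a capture line would also happen in the buffer blanks, so you've already subtracted that. What remains would need bacteria to carry label to the wrong line in appreciable amounts. These are very different organisms, one Gram-negative and one Gram-positive, and you have species-specific capture, monoclonal conjugates, albumin blocking, 1% Tween and a wash all working against that. Slight cross-binding would matter most if you were measuring a trace of one beside a huge excess of the other. Your readings are only twofold apart, so with broadly similar line sensitivities, even a few percent of spillover would be lost in normal strip-to-strip variation.

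Report each as the mean of the triplicates with its spread, also multiplied by ten, and label the values as strip estimates against your CFU standards. One or two significant figures is enough.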